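On coated glass, platelets keep their outline and their aligned actin fibres even when a drug has sharply cut their pulling force. A small share of the motor protein myosin's activity is probably all that a normal appearance requires, so shape understates the injury.

Likewise, a Borrelia mutant that struggles to infect ordinary mice can reach the same numbers as its parent in immunodeficient ones. Growth probably levels off for both, since a lower dose exposes a wide gap. Both measurements seem to flatten out, giving the weak and the strong the same score.

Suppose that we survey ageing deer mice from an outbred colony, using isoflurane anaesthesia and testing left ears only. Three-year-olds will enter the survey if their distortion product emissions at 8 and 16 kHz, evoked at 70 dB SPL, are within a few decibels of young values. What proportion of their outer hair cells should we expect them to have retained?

The prediction would rest on one undemanding test, and a score near the top of such a test is compatible with very different amounts of working material. Here the emission is the normal outline, and the loud stimulus resembles the generous dose. Answering "nearly all" may well overestimate survival. Unlike lowering the dose, however, lowering the sound level is not a proven way to expose the deficit.

No percentage can be predicted. Old laboratory mice with good hearing can show such emissions with only about a quarter to a half of the local outer hair cells left, for reasons still unclear. Their low and middle frequencies are especially misleading, because loss can begin apically. To learn whether deer mice do the same:

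1. Fix the recorded ears, along with young ears from this colony.
2. Label whole mounts with phalloidin and a hair cell marker.
3. Count outer hair cells in 100-micrometre fields from apex to base, adding fields where loss is patchy.
4. Report 100 × old density / mean young density for each position, even where the emissions disagree.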